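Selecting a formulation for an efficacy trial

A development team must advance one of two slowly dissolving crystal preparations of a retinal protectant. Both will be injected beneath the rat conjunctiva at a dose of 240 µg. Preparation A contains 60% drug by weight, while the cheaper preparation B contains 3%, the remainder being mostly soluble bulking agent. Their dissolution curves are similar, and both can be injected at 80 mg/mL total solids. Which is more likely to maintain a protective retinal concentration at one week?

The decision turns on the volume each preparation requires. Equal doses seem interchangeable, and a larger bleb even seems helpful because it touches more sclera. Yet a small, concentrated depot can give several times the retinal level. Spreading may increase removal by conjunctival vessels and lymphatics, and large blebs may leak.

First, calculate the minimum volume as dose divided by the product of loading fraction and maximum injectable solids concentration. A needs 5 µL and B needs 100 µL. For volume differences of 20- to 100-fold, a provisional expectation is 3- to 20-fold higher levels from the smaller injection. A is therefore the leading candidate, provided it stays concentrated.

Second, assay the material leaving the needle, since settling and dead space can consume much of a tiny dose. Inject posteriorly and record reflux.

Third, confirm the volume effect using A at both volumes, with the same masses of drug and excipients. Comparing A directly with B would confound volume with composition.

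Fourth, calculate animals per group as 1 + 16(s/ln R)², where s is the pilot standard deviation of natural-log concentrations and R is the fold difference. Assuming 0.9 and 3 gives twelve, for 80% power at two-sided 5% significance.

Fifth, make the assay sensitive enough for the dilute arm and include active metabolites. For a melanin binder, use pigmented rats and isolate retina from choroid and pigment epithelium. Compare retinal levels with the protective target before committing, and expect lower levels in larger eyes.

Finally, measure drug remaining at the site early and late. An immediate deficit points to reflux or underdosing, and a steeper decline points to clearance.

These checks matter because the evidence is narrow and the mechanism unproven. There is no established optimum or scaling law, and the advantage may not extend to solutions, early peaks or polymer-controlled release.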